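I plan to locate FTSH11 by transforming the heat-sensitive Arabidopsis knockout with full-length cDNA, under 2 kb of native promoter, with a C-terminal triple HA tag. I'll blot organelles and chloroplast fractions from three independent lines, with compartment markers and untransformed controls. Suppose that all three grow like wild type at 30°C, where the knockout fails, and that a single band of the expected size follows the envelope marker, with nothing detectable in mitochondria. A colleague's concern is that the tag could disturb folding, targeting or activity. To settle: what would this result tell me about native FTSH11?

The blot responds to the HA epitope. A band of the expected size that is absent from untransformed plants therefore represents tagged FTSH11. If that protein were in thylakoids or stroma, it would follow those markers instead of the envelope marker.

The tag could in principle disturb folding, targeting or activity, but a serious defect would leave the plants heat sensitive. Rescue in three independent lines under the native promoter shows that active protein reaches the place where it is needed. For the location to mislead, an undetected or tag-cleaved pool would have to provide the rescue while all the visible protein accumulated in the wrong compartment. Nothing suggests this, and a small C-terminal tag is far from the N-terminal targeting sequence.

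A blank mitochondrial lane could also conceal a trace below the detection limit, but with a good mitochondrial marker signal, a substantial pool is unlikely.

The result would be strong evidence that native FTSH11 is a chloroplast envelope protein, with no detectable mitochondrial pool, and that it most likely supports growth at 30°C from there. The complementation answers the colleague's concern, although this fractionation does not distinguish inner from outer envelope.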